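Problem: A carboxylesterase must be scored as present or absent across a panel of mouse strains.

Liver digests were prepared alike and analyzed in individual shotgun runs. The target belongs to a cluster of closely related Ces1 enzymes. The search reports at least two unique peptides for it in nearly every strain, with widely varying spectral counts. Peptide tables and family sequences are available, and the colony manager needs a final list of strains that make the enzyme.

Explanation: Animals lacking a family member can still yield several peptides assigned uniquely to it. The two-peptide rule can therefore inflate the list, while a zero-peptide definition of absence may never be met. Carryover and misassignment from relatives are plausible but unproven sources. A 1% false discovery rate does not prevent this, and a clean preceding injection says nothing about misassignment.

Procedure:

1. Discard peptides matching more than one family member. Locate the target's remaining peptides on its mature sequence.
2. Mark all residues covered by these peptides in at least one sample. Recalculate each sample's coverage as 100 × marked residues covered / all marked residues. Ignore the software's coverage, which usually counts shared peptides.
3. Select non-overlapping exclusive peptides from end to end, and compare their counts across strains. This comparison matters because real protein gives substantial signal along its length, whereas background gives sporadic, much weaker hits. Include a known negative if possible, since background differs between laboratories.
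4. Graph coverage against the mean count of the selected peptides. Set boundaries in the space between groups. Background can cover nearly half the region, but derive your thresholds from your own graph.
5. Record almost complete, uniformly strong signal as present. Record incomplete, trace signal as probably absent, regardless of whether it passes the two-peptide rule. Withhold judgment on the rest. Strong signal over only part of the sequence may indicate a truncation, fusion or divergent allele.
6. Process an abundant carboxylesterase expected in all strains identically. If both proteins decline together, investigate loading and run quality.
7. Verify representative calls by genomic sequencing, full-length transcripts or a specific antibody.

Limits: You need clear positives and exclusive peptides spanning the region. Report abundance if strains form a continuum. The procedure has support from only one protein family, and absence means only that convincing evidence of intact protein is lacking.

Exception: In tandem mass tag batches mixing positives and negatives, negative channels can show nearly every peptide. Replace the coverage test with intensity comparisons against known negatives in the same batch, and verify independently.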